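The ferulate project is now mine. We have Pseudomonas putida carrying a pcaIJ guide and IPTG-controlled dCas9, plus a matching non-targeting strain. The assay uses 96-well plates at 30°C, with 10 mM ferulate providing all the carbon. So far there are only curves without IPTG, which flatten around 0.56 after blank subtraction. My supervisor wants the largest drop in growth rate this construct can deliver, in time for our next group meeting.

Above all, I should hold back the IPTG until the cells have entered exponential growth on ferulate. A head start for repression sounds helpful, but it may just hand the culture to cells that silence pcaIJ poorly. The later addition could lower the minimum rate by nearly another factor of two.

I can't wait long, though. The enzyme already present has to dilute or decay, so I need log2(0.56 / OD at induction) above three. That means a corrected plate reading below 0.07. Cuvette values won't substitute for it.

I'll grow both strains without inducer, harvest them in exponential phase, wash them, and resuspend them in ferulate medium at a cuvette OD600 of 0.1. Each well gets 180 µL. If the first plate reading leaves too little room below 0.07, I'll use a lighter inoculum.

The reader will measure every 15 minutes. Once ln(OD) is rising along a straight line, I'll add 20 µL of 2.5 mM IPTG for 0.25 mM final, with water for the uninduced wells. Another set will have received that dose at inoculation. I need that set because the case for waiting rests on little evidence, and its cause hasn't been demonstrated.

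The run will last 24 hours or longer. I shouldn't worry if nothing changes for the first couple of hours, since the full slowdown takes around three doublings.

For analysis, I'll slide a short window along ln(blank-corrected OD) versus time and find the smallest slope after dosing. I'll set it against the slope before dosing and the induced non-targeting strain at the same density, so that I don't count ferulate running out as repression. A whole-curve fit or an endpoint could hide the effect.

Finally, spare induced wells get glucose, which should restore growth if the defect is catabolic. If both schedules look like the control, stronger dCas9 expression is my next move.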